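A leaf injected with an acid-loving pectate lyase, an enzyme that digests plant cell walls, can soften within hours. In a near-neutral buffer shared with rival enzymes, the same protein may barely yellow it.

Likewise, some strains of the pig gut bacterium Brachyspira hyodysenteriae burst red cells poorly in dilute culture but, for unknown reasons, match strong strains when grown denser. In both cases, uniform treatment handicaps the candidate it suits least.

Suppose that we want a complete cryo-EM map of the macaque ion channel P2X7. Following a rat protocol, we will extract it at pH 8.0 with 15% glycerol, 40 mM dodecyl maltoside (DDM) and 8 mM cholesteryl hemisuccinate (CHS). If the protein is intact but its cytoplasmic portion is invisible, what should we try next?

This recipe was settled on another species, and borrowed conditions can make a sound newcomer look defective. The extraction mixture is our shared buffer or culture density, and we risk calling an ordered region floppy.

Human P2X7 suggests where to look. It needs more CHS than rodent versions, and with too little its cytoplasmic domains fade while the rest reconstructs. For macaque this is only a suspicion, so split the membranes. Extract half as planned and half with the human recipe, 40 mM DDM and about 17 mM CHS. Purify both identically and sort the particle images by 3D classification. If CHS was limiting, the richer extraction should give a larger fraction of complete particles.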